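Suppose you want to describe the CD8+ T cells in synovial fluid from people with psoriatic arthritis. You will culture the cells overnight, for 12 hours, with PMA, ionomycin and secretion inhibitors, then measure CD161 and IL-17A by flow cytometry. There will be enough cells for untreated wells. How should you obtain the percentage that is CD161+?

**Most people would simply surface-stain after culture. What is the risk?**

In human blood CD8+ cells, this stimulation lowers the surface CD161+ fraction. Joint cells need checking.

**How do you check?**

Divide one patient's stimulated and untreated cells, staining CD161 before fixation or after permeabilization. Limited evidence from blood suggests the latter finds more positives.

**Which result do you report?**

Report surface CD161 if it survives stimulation. If it falls, but later staining restores signal, shrinks the gap and leaves negative populations negative, report that as combined surface and intracellular CD161. Failing both, measure before stimulating.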